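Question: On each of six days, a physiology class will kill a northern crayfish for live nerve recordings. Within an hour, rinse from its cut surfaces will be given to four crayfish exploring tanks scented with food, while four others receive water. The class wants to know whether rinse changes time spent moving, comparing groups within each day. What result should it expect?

Model answer: A new donor every day can signal an untested belief that processing destroys whatever is being detected, when a durable part may persist. DNA, for example, unexpectedly stays with the lightly fixed protein p53 in detergent gels, for unknown reasons. Likewise, crayfish rinse can remain active for about a month frozen, often making daily killing needless, though reports conflict and anyone using stored rinse should test it.

That durability cannot change this answer. The recordings require these donors anyway, all the rinse is fresh, and each day has its own controls. The class should proceed as planned, scoring time moving as (after − before)/before. Rinse should give more negative scores than water, because alarmed crayfish slow down.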